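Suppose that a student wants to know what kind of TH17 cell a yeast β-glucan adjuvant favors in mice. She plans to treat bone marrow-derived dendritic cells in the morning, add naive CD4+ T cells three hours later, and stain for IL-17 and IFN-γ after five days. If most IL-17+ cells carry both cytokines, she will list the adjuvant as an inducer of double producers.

**1. Why would that listing be premature?**

The result could reflect her timetable. With human monocyte-derived dendritic cells given curdlan or heat-killed Candida albicans, 3 h of priming leads about three quarters of the IL-17+ cells arising from naive T cells to make IFN-γ. With 48 h, about a fifth do. The short-primed cells furnish insufficient active TGF-β to restrain IFN-γ. The same dependence is unproven in mouse cells, but she cannot assume they escape it.

**2. How should she set up the cultures?**

She should start with 48 h priming and check for the effect using two 3 h arms, one supplemented with 20 ng/ml active TGF-β1. All arms should share cell preparations and washes, followed by five days of 1:1 co-culture. For each, she records IL-17+ frequency and the proportion of IL-17+ cells making IFN-γ.

**3. What should she write if double producers dominate only in the unsupplemented 3 h arm?**

She should write that their dominance depends on short priming and is reversed by active TGF-β1, then list the adjuvant by its 48 h result with that time stated.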